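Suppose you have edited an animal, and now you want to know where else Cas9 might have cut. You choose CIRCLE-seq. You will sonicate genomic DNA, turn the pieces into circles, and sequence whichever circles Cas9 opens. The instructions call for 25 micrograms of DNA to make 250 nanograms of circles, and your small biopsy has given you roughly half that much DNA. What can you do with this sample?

A quick calculation would tell you to write the sample off, and its mistake is assuming that you must always lose 99% of your DNA. That figure belongs to a protocol that uses sonication. Break the DNA with enzymes and you may keep several percent, enough to get a reaction out of about four micrograms.

Why would that be? We don't know for certain. Sonication may leave ends that ligate badly, and because every fragment needs two adapters, you pay that penalty twice. A size trace won't reveal it.

So before you go back to the animal, put 3.5 to 4 micrograms into buffer without EDTA, which inhibits the enzymes. Digest to around 300 base pairs, make your circles, and measure what fraction of the input remains. Now multiply 250 nanograms by your number of reactions, controls included, and divide by that fraction. That is how much DNA you need.

Do measure it yourselves, because the evidence is slim. And if you have ample DNA and sonication delivers enough circles, carry on sonicating.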